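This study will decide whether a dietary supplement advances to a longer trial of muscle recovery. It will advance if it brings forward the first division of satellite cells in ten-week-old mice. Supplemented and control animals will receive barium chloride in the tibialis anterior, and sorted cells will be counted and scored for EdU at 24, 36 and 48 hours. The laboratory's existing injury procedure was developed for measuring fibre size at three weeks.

Both arms will receive 10 µL of 1.2% barium chloride. The 50 µL commonly used for regeneration endpoints eliminates most satellite cells early and slows their first division, so protection from injury could masquerade as faster activation. Roughly half will be lost even with 10 µL. Because support for this exact volume is limited, an 18- and 48-hour pilot will check injury coverage and Pax7 counts. The decision will consider EdU percentages together with absolute yields and the fraction remaining, calculated as injured divided by uninjured yield within each diet.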